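If volunteers feel only slightly more detached after mirror gazing than after a nature video, you might call the mirror a weak way to induce detachment. You'd be misreading the control. Watching a video alone in dim light brings on some detachment too, so both groups have moved, and the gap understates the mirror's effect.

Any comparison can fail like this when the condition meant to do nothing does some of the treatment's work. Now take a dental problem.

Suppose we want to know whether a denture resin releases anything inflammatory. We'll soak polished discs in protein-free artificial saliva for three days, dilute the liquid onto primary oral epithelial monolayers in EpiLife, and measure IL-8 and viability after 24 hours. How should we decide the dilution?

The resin is our mirror, and the saliva is our video. If saliva already drives IL-8 upward, an irritating resin may add little and be passed as harmless.

And it can. At 5–20% by volume, protein-free saliva raises IL-8 dose-dependently, by up to about fifteenfold, while viability stays normal. Nobody knows why, and the evidence is thin, so your cells may give a different figure. Three-dimensional oral tissues show no consistent rise.

So let the blanks choose your dilution. Try 1, 2.5, 5, 10 and 20% saliva against medium alone. Take the highest percentage within a tolerance you've set beforehand from control variability, and keep it constant across resin doses. If none passes, move to tissue or soak the discs in culture medium.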